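Maleimide labelling is meant to place one dye on one chosen cysteine. If that cysteine is tied up in a disulfide, long incubation puts dye on the protein's amines instead. The wrongly labelled probe may still respond in a binding assay.

Sulfamide coupling is meant simply to link two amino esters. Prolonged heating with base can also scramble their handedness, probably by reversibly removing protons. In each procedure, the reagents have more chemistry available than the recipe acknowledges.

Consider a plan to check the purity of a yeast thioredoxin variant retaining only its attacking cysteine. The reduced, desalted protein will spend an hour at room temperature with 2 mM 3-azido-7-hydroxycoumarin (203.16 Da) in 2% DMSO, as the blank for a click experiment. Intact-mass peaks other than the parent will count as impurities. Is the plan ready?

The reagent is assumed to have just one possible partner. Given a second susceptible group, however, a concentrated reagent can generate extra species. Here the azide stands where the maleimide or base stood, and the active-site thiol is the unintended target. Pure protein could be rejected as heterogeneous.

Millimolar azidocoumarin can modify a peroxiredoxin's reactive thiol within an hour at room temperature, without copper or alkyne. Evidence is narrow, so for this protein and dye the reaction is a suspicion to test. Calculate the sulfenamide adduct as 203.16 − 28.01 = +175.15 Da, allowing for lost nitrogen. Search also at −32.06 Da for sulfur loss. Add vehicle-only and thiol-blocked samples, which should lack both peaks if the azide is reacting with the thiol, and judge purity from the vehicle-only spectrum.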